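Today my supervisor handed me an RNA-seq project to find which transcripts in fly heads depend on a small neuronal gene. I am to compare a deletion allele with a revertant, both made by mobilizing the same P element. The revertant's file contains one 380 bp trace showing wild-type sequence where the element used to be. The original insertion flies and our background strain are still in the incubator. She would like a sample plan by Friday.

Every fold change will be measured against that revertant, so I first need to know that its gene is intact. The trace vouches for just 380 bases. An excision chromosome can look perfect there yet carry a very small insertion or deletion 1–2 kb off. If that impairs the gene, I would be comparing two mutants and could miss real targets.

Before collecting heads, I will prepare DNA from homozygous revertants and design overlapping PCRs spanning the promoter, the complete transcript and no less than 2 kb each way. All products go for sequencing, however normal their bands look. I will read the insertion flies, background strain and deletion line alongside them, so that I can recognize inherited polymorphisms. Anything private to the revertant gets a second, independent PCR, and if it holds up I will choose another control.

Could qPCR substitute? No, a damaged transcript can be present at normal levels.

These lesions are sparsely documented, so I cannot estimate the odds. Friday's plan will make library preparation conditional on this check.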